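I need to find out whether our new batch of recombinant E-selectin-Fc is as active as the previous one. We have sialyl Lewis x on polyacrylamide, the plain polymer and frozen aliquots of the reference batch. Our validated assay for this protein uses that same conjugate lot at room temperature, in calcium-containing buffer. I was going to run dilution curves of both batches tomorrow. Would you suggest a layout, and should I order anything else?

Go ahead with what you have. A second carrier matters when you are surveying glycans and intend to say that some are not recognized, since an unsuitable presentation can make a true ligand look negative. You are using an already validated protein and conjugate pair, so this presentation is known to work. Albumin conjugates, cold incubations and natural samples are unnecessary for your question.

1. Coat the conjugate and plain polymer according to your existing protocol.
2. Measure both protein concentrations by the same method, then prepare matching dilution series that run from background to plateau.
3. Put both batches on the same plate in replicate, using your normal buffer and temperature. Include wells without selectin to check the detection reagent.
4. Subtract the plain polymer signal at each concentration and fit the curves.
5. Compare the half-maximal concentrations and plateaus against your established acceptance limits.

If the reference behaves normally and the new batch is weak, investigate the new preparation. If both are weak, check the coating, calcium and detection reagents before judging either batch.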